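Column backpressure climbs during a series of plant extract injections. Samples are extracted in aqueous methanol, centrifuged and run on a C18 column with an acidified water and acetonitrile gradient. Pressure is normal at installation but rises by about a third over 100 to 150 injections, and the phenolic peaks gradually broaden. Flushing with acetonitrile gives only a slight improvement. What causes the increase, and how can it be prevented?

The likeliest cause is fouling of the column inlet by fine particles and retained tannins, proteins or polysaccharides, which acetonitrile removes poorly. First check the pressure without the column to exclude an instrument blockage.

1. Pass extracts through 0.2 µm hydrophilic PTFE, checking phenolic recovery. Avoid nylon, which binds phenolics.
2. Dilute towards the starting mobile phase and chill before filtering, so that material precipitates beforehand.
3. Fit a guard column, replacing it when pressure rises 10 to 15%.
4. Finish each gradient with five column volumes of 95% acetonitrile.

To recover the column, disconnect the detector and backflush, if permitted, at half flow with 20 column volumes each of warm 5% acetonitrile, acetonitrile and isopropanol. Replace it if peaks stay broad, and add solid phase extraction if fouling recurs. Some protein can stay dissolved in aqueous methanol, as in apple flesh extracts, and pass the filter, so check by SDS-PAGE that the cleanup removes any present.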